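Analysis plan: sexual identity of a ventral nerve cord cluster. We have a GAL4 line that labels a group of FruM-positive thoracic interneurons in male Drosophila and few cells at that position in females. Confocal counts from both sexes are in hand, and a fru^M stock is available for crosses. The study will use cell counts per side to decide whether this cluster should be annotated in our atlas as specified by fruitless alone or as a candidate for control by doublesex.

The test of sufficiency will use fru^M/fru^4-40 females. Daughters from a simple cross to the driver would be fru^M/+, a genotype that incompletely specifies the male Tk-GAL4 neurons of the brain, although fru^M over the deficiency specifies them fully. Each genotype has one FruM-producing copy, so copy number cannot justify substitution. This effect is established for only that class, and a pilot with both female genotypes will check whether our cluster shares it.

Controls will be females lacking fru^M and males that are +/+, +/fru^4-40 or fru^M/fru^4-40. Necessity will be tested in fru^F/fru^4-40 males. No stock will contain the hypomorphic fru^FLP insertion.

Counts, with faint cells recorded, will be averaged within each animal and compared by ANOVA and Tukey's test, keeping every complete genotype separate. Registered tracings will provide projection volumes as a check.

A deficit in fru^M/+ females that disappears over the deficiency will be attributed to the allele combination. Only a deficit that persists in fru^M/fru^4-40 females will mark the cluster as a doublesex candidate, pending a direct test.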